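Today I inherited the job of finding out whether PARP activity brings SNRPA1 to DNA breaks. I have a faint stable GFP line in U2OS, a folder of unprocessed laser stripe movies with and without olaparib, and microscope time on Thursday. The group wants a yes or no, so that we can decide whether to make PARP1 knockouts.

First I need a stripe that olaparib could remove. In faint cells, SNRPA1 may be almost fully employed in splicing, and two flat traces would tell me nothing about PARP.

If the controls are flat, I'll free some protein with an hour of 50 μM DRB or, separately, 100 nM spliceostatin A, and also try two- to fourfold more expression. Wherever recruitment emerges, I'll compare olaparib with vehicle at matched brightness and damage. The release mechanism is only inferred, and my answer will apply to those assisted conditions.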